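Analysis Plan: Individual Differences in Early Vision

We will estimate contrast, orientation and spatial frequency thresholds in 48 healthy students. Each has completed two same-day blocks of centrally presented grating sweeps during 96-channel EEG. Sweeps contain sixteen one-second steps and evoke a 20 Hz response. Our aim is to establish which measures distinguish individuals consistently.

Following channel repair and confirmation of a compact Oz maximum, data will be referenced to the mean of Oz, O1, O2, POz and Iz. We prefer this Laplacian-like derivation because whole-head averaging retains common posterior noise and can introduce distant artifacts. Removing that noise can outweigh the accompanying signal loss.

Trials will be averaged by step before Fourier transformation. Amplitude at 20 Hz will be converted to z by subtracting the mean of bins 13–18 and 22–27 Hz and dividing by their standard deviation. Each participant and condition will contribute one electrode, chosen by highest mean z across the eight most visible steps. Proceeding toward weaker stimuli, threshold will be the last nonsignificant step preceded by at least three of four steps above 2.33.

Because supporting evidence is sparse, we will repeat everything with the whole-head reference, bootstrapping participants for intervals on differences in z, failure counts and ICC(3,1). We anticipate reliability gains for contrast and orientation only. Thresholds will not be interpreted as perceptual limits without separate behavioral validation.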